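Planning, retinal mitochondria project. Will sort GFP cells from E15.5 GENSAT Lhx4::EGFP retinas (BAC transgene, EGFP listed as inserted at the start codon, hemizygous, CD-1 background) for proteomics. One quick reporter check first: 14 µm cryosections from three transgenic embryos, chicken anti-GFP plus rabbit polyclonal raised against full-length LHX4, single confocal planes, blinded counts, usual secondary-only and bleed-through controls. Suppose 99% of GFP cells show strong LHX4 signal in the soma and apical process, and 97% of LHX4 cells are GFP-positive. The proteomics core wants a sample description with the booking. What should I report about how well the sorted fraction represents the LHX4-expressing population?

Those percentages would be tempting to paste into the booking, but they only mean something if the two channels are independent measurements. Counting error doesn't worry me much. Single planes and blinded scoring should stop overlapping neighbours from producing near-perfect agreement, and three embryos are enough for a sample description. Bleed-through is already controlled. The polyclonal might recognise LHX3 or another relative, but that should add nuclear staining, which wouldn't explain the pattern I've described.

That pattern is what bothers me. LHX4 is a homeodomain transcription factor and ought to be concentrated in the nucleus. These cells have little cytoplasm, so somatic signal alone could be ambiguous, but strong signal along the apical process is what I'd expect of GFP. Some cytoplasmic LHX4 is conceivable, though I can't assume it just because it gives me the answer I want.

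Could the antibody be seeing something made by the transgene? Validating a reporter by staining assumes that the construct supplies none of the antigen. Insertion at the start codon should ensure that, but I only have the listing, and the BAC still carries Lhx4 sequence. An unexpected junction or splice could yield an LHX4 fragment or fusion, which a polyclonal against the full-length protein could readily detect. I would then be comparing the transgene with itself. Both percentages would be high even if GFP marked the wrong cells, and bright transgene signal could make me overlook faint, truly positive nuclei. My planned controls wouldn't expose this.

Hemizygous breeding gives me non-transgenic littermates, so I'll stain their sections alongside, with both primaries and identical settings. Comparable staining of somata and processes would support the counts, whereas weaker or purely nuclear signal would mean they can't be trusted. I think an artefact is more likely than not, although its source is uncertain. For now I'll tell the core "GFP-positive cells from E15.5 Lhx4::EGFP retina, correspondence with endogenous LHX4 not yet established", and quote neither percentage.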